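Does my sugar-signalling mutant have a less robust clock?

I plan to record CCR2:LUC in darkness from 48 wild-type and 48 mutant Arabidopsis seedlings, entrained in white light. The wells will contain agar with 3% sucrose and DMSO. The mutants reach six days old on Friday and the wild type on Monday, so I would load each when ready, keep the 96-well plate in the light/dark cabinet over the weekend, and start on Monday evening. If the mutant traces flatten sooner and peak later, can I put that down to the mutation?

You would be crediting the mutation with a difference that your schedule produces by itself. Under these conditions, one to three extra light/dark cycles in the plate make Arabidopsis CCR2:LUC rhythms in darkness progressively more damped and less precise. Each cycle also delays phase by roughly an hour. After three, expect around a quarter of the seedlings to fail curve fitting, and only your mutants would get those three.

Whether the wells or the seedlings' greater age is responsible is unsettled, so match both:

1. Sow the two genotypes together. Entrain them on growth plates at 22°C in 12 h light/12 h dark, under 100 μmol m^-2 s^-1 white light.
2. When they are six days old, transfer both during the second half of the day. Use your agar with 3% sucrose and DMSO, and supply luciferin as usual.
3. Start recording at dusk that same day, in darkness at 21°C.
4. Fit every trace by FFT-NLLS to estimate period and relative amplitude error (RAE). A higher RAE means a less reliable rhythm. Compare peak times relative to the starting dusk.
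5. Give each failed fit an RAE of 1. The mean for all seedlings is then (sum of fitted RAEs + number of failures) / total number of seedlings.
6. For each genotype, report that mean, the fitted-only mean and the percentage of failures. Dropping the failures biases the average toward stronger rhythms, which could hide a real defect in your mutant.

Loading both genotypes on Friday from a single sowing would make them comparable, but you would be looking for a weak rhythm against a control that you had also weakened. The change that matters most is removing the weekend wait. Resow so that both genotypes are six days old on Monday, load them that afternoon, and start at Monday's dusk.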